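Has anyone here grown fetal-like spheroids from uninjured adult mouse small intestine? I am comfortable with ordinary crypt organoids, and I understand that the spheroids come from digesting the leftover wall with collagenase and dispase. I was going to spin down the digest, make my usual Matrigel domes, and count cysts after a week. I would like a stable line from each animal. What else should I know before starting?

Save the domes for passaging. At first seeding they tend to work for just one mouse in three or so, which is easy to blame on the animals. You should get lines from most or all if the cells attach before being covered.

For a 24-well plate, set 150–200 µL Matrigel in each well. Take up the washed pellet in liquid EGF/Noggin/R-spondin medium (ENR), put 250 µL on each bed, and **leave it for one hour in the incubator**. Gently take off the liquid, add 100–150 µL Matrigel, and let it solidify. Putting a gel bed under cells already mixed into gel is no substitute.

Feed with 500 µL ENR plus 10 µM Y-27632, and move to Advanced DMEM/F12 with antimicrobials after 48 hours, since spheroids left in ENR darken and shrink. Expect clear cysts near day six. Confirm that they keep growing without growth factors once passaging has removed the mesenchyme, which can make ordinary organoids cystic too.

This advice traces to one laboratory, so plate part of a digest in domes alongside to see for yourself.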